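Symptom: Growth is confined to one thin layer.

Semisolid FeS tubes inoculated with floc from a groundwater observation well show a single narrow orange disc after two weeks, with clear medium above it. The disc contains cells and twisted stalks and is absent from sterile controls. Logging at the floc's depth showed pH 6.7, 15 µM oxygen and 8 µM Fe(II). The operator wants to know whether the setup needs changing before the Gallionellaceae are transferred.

The usual practice is to passage the disc in more semisolid tubes, whose weakness is that the growth zone offers only about 10–30 µM oxygen and little dissolved iron. This matters for populations from well-oxygenated, iron-rich mats. They do better in liquid, with a bare agarose shelf beside the FeS to keep settling cells off its oxygen-starved surface.

Here the source holds 15 µM oxygen, below the rough 25 µM limit for choosing semisolid medium. The tubes already resemble the well, and the gel keeps cells suspended. A thin disc simply marks where the opposing gradients suit them, so no redesign is needed.

**Action:** Prepare fresh semisolid tubes with the well water's major ions and pH. Remove the disc with a sterile pipette, dilute it serially to 10^-7 and inoculate. Keep the tubes dark at groundwater temperature beside sterile controls. Repeat from the highest dilution that grows, for three or four rounds in all. Finally, confirm identity by 16S sequencing and test for heterotrophs, which may persist on agarose.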